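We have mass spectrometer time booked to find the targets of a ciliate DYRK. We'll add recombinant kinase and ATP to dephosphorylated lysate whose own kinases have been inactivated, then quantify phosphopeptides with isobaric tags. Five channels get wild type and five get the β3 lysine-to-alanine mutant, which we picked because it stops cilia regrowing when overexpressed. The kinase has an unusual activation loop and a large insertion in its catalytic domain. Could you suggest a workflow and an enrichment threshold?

Your threshold depends on how much activity remains in the reference channels, so establish that before labelling anything. In a DYRK with these features, removing the lysine can leave something like half the activity. True targets would then be enriched only about twofold, and ratio compression with isobaric tags would shrink the gap further. It isn't known how widespread this tolerance is, and the supporting evidence is slight, but a small bench assay will settle your case.

1. **Widen the candidates.** Alongside your mutant, express versions with phenylalanine at the activation-loop tyrosine, a substituted catalytic aspartate and replacements at the unusual loop positions. Include changes back to consensus, which can themselves impair a divergent enzyme. Carry cells with empty vector through the same purification as a mock.
2. **Set up a proportional readout.** Screen generic substrates with wild type, then follow the reaction over time. Choose conditions where product accumulates linearly and the detector is unsaturated.
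3. **Compare the proteins directly.** Use equal enzyme amounts in one run, with sufficient replication to separate values twofold apart. Plot 100 × (mutant − mock) / (wild type − mock) on a common linear scale.
4. **Fill the reference channels with a well-behaved mutant near background.** This is the decisive step. Keep that choice even if the mutant has no effect on cilia. Inactive proteins need not be dominant negative, and strongly dominant ones can retain considerable activity.
5. **Interpret the cells separately.** Set each mutant's regrowth phenotype beside its activity and expression. Quantify protein where you can, plus transgene and total RNA, since overexpression may depress the endogenous transcript.
6. **Run the screen and verify it.** Set the threshold from replicate variation with false discovery control. Then retest wild type, the lysine mutant and your chosen control on a native hit, because residual activity may depend on the substrate.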